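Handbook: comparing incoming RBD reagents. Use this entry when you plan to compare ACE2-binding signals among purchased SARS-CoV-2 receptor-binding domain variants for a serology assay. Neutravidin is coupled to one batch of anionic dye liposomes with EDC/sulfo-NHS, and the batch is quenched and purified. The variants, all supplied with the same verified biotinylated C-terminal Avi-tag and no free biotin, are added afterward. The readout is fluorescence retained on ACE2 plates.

Dismissing a weak variant as a casualty of EDC would be a mistake in this procedure. That chemistry can silence a functional RBD when the RBD itself is coupled to the liposome. Here it touches only neutravidin, and every variant attaches later through the same tag.

1. Divide the neutravidin liposomes into portions, so that all variants share one carrier preparation.
2. Titrate around 100 ng/mL RBD, about 4 nM, with 1 µM total lipid. The signal has an optimum, so adding more protein does not always help.
3. Load every variant at the chosen level, so that unequal input does not distort the comparison.
4. Block the plates with skim milk, which avoids the sticking to BSA that occurs with BA.2.
5. Put each variant in ACE2-coated and blocker-only wells, so that each has its own background value.
6. Incubate, wash and read all wells together to keep their handling alike.

Subtract each background and report the results as the variants' relative ACE2-binding signals.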